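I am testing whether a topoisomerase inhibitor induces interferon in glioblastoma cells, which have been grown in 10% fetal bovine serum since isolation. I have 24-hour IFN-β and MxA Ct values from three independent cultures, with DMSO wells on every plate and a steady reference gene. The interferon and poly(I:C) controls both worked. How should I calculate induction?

Most people would normalise to the DMSO wells, and here that is correct. Such controls can mislead when cells are grown in human platelet lysate, which can activate interferon signalling by itself. Your cells have only ever had bovine serum, so no change of medium is needed. For each sample, subtract the reference Ct from the target Ct. Subtract the matching DMSO value from that to obtain ΔΔCt, and report 2^(−ΔΔCt). Run your statistics on the Ct differences, treating each independent culture as one replicate.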